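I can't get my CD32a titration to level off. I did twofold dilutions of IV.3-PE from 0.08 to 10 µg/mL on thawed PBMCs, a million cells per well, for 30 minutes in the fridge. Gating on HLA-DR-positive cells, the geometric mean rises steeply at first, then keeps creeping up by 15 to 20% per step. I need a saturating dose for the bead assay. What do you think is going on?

My best bet is that CD32a is saturating near the end of the steep rise, and the creep is weaker binding on top. Your HLA-DR gate makes this worse by averaging monocytes and DCs with B cells, which have essentially no CD32a.

These are the causes I'd consider, likeliest first:

1. B cells are picking up antibody at high doses. IV.3 prefers CD32a but can bind CD32b at the doses needed for saturation, and a geometric mean is sensitive to dim cells getting brighter. Gate CD14-positive monocytes instead.
2. Dead cells and nonspecific binding are adding background, which is common after thawing. Use a viability dye and singlet gate, include 1% BSA, and wash two or three times. Fc block such as Human TruStain FcX is reasonable, but avoid anything containing anti-CD32 and check that it doesn't lower the specific signal.
3. Binding hasn't reached equilibrium in 30 cold minutes. Compare with 60 minutes, keeping the cells cold to limit internalisation.

The quickest check is in your existing files. Gate monocytes and HLA-DR-positive lymphocytes separately by scatter, and plot each median against concentration, with HLA-DR-negative lymphocytes as a background reference. If monocytes flatten while B cells climb, the gate was the problem. If everything climbs, suspect nonspecific binding.

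For the next run, repeat the series with CD14, CD19 and the viability dye, alongside wells preincubated with unlabelled IV.3 at 20 to 50 times the labelled concentration. Subtract blocked from unblocked monocyte medians at each dose, since an FMO can't capture background from the antibody itself. Choose the lowest dose where doubling adds less than about 10% to that specific signal. I'd expect somewhere around 1 to 5 µg/mL.

That subtraction won't remove CD32b binding, because unlabelled IV.3 competes there too. The cross-reactivity isn't seen in every lab, so also run a series with unlabelled aglycosylated 2B6 (anti-CD32b, N297Q), added at 10 µg/mL for 15 minutes on ice and left in during staining. If B cells fall to near background while monocytes barely change, keep it in every CD32a cell stain for the bead assay.

If it still won't flatten, try fresh cells and a new vial, or fit a one-site binding curve plus a linear background term to estimate the plateau. If your beads are the antibody capture type, titrate on them separately, because they may need more antibody than the cells.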